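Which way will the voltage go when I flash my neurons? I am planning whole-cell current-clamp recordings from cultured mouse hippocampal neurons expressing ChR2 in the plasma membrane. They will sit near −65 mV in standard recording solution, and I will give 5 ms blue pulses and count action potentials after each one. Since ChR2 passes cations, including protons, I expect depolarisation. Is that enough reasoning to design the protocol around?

Best answer: Yes, it is. At −65 mV, the cell is far below ChR2's reversal potential, which is near 0 mV. Opening the channel produces a net inward cation current and depolarises the neuron within milliseconds.

Reasoning from permeability goes wrong when ChR2 is placed in HEK293T lysosomes and the question is luminal pH over minutes. With V-ATPase active, those lysosomes become more acidic under light even though the channel passes protons. Your channel is at the cell surface, and you are recording the immediate voltage change caused by its own current, so that result has no bearing on your protocol.

Obtain a stable resting potential, then give your 5 ms pulses at low intensity, several seconds apart. Increase the light until each pulse reliably evokes a spike. Count the fraction of pulses that succeed, and measure latency from light onset to the spike. Run the same pulses on a non-expressing neuron to recognise any light artefact. Then use the lowest reliable intensity for your experiment, and design it around depolarisation as you intended.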